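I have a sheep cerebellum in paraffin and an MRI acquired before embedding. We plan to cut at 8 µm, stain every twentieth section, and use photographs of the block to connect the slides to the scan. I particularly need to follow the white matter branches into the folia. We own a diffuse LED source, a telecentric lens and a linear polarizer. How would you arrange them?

Each photograph of a wax block combines light reflected at the cut surface with light scattered back from inside. Viewed head-on, deeper folia therefore overlap the exposed ones. At Brewster's angle the surface reflection takes over, but it carries mostly blade scratches, and your branches will be faint. You need a position slightly away from that reflection.

Mount the block with its long axis horizontal. Put the source on one side and the camera on the other, both about 57° from normal, with the polarizer transmitting s-polarization. Now elevate just the source a few degrees and tip it toward the block. Take pictures of one face at several elevations. Continue while scratches overwhelm the branches, and retreat when underlying folia emerge. Secure it where contrast is best and show-through negligible, even if scratches persist.

Recognize white matter by its branching shape, since this adjustment can exchange which tissue looks lighter. Experience with the technique is slim, so compare early frames with your stains and check side views of the stack for smeared folia.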